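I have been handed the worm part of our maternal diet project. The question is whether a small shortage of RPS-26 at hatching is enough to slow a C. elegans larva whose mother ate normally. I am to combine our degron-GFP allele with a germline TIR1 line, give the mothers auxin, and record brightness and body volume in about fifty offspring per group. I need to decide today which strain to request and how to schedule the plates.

I can't pick just any germline line. Maternal auxin lowers hatchling RPS-26 and slows early growth with sun-1p::TIR1, but a gld-1p line leaves hatchling levels untouched. Whether that reflects place and timing or too little TIR1 is unresolved. Without depletion, normal growth would tell me nothing about our question.

I'll request sun-1p, give mothers 250 µM IAA for 24 hours from L4, and hatch their eggs without auxin. Before interpreting the first hours of growth, I'll require GFP per pixel at hatching to be roughly a tenth below untreated same-strain controls.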